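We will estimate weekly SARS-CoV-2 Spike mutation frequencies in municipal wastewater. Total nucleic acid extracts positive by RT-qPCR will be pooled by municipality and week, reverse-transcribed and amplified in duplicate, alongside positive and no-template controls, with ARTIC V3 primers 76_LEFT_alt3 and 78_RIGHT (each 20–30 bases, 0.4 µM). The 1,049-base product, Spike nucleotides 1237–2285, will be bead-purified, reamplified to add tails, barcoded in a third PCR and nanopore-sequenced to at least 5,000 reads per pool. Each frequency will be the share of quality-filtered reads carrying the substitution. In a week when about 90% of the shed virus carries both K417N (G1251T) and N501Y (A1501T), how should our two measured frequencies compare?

A read reports the virus's sequence only between the primers, because its ends come from the primers themselves. We therefore need to check where each substitution falls. The product begins at Spike nucleotide 1237, so a forward primer of 20–30 bases extends to between 1256 and 1266. Position 1251 lies inside it, at base 15. Position 1501 is well clear of both primers.

The V3 primer carries the ancestral G at 1251. A K417N template presents one internal mismatch, at least five bases from the primer's 3′ end, so it should still amplify. However, every strand extended from that primer contains G, and subsequent copies inherit it. After three PCRs, virtually all sequenced molecules will read as ancestral at this site. Duplicates will agree, the controls can pass, and greater depth will not recover the mutation.

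Those same molecules will retain N501Y. The mismatch could favour the ancestral minority somewhat in early cycles, but the disadvantage disappears once the primer sequence has been copied into the product.

We will therefore trim primer sequences and report position 417 as not covered. Measuring it requires a forward primer lying wholly upstream of that codon. With the present design, the two frequencies will disagree sharply: N501Y should read near 90%, perhaps somewhat lower, while K417N will read near zero, at the sequencing error background.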